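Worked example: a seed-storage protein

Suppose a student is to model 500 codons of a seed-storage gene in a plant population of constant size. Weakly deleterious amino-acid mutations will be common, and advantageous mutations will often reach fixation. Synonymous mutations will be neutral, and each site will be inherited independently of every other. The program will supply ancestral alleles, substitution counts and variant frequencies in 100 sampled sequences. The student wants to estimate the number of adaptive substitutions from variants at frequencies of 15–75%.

The McDonald–Kreitman method estimates how many amino-acid substitutions would have occurred without adaptation and attributes the remainder to positive selection. Its usual frequency window fails in a particular setting. In simulated genes that are fully linked and rich in weakly deleterious mutations, frequent sweeps pull those mutations to fixation, and the 15–75% calculation scores them as adaptive. Admitting all unfixed variants at or above 15% reduces the overestimate there.

In the seed-protein model, however, every site is inherited independently. An advantageous allele has no lasting association with a deleterious one and cannot carry it through the population. Independence does not remove every bias of the method, but it does remove this reason for changing the window.

The student should therefore proceed as planned:

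1. Count the amino-acid substitutions, kA, and synonymous substitutions, kS.
2. Count the amino-acid variants, PA, and synonymous variants, PS, whose non-ancestral allele occurs in 15 to 75 of the 100 sequences.
3. Report kA − kS × PA/(PS + 1) as the estimated number of adaptive substitutions.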